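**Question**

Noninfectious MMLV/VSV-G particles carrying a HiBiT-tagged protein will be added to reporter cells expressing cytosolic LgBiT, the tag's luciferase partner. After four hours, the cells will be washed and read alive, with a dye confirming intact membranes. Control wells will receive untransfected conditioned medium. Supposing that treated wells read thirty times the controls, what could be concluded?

**Model answer**

Leakage of LgBiT from damaged cells would be the obvious objection, but the membrane check addresses it.

The control does omit the entire carrier. Such comparisons exaggerate a specific effect whenever the carrier can move the readout by itself. In the lytic HiBiT assay, untagged MMLV/VSV-G particles do just that, possibly through weak complementation of LgBiT by their proteins, and can mimic scarce cargo.

These cells, however, are read alive. In live LgBiT reporter cells, untagged particles of this kind read near baseline, so they cannot account for a thirtyfold rise. The ordinary interpretation holds: tagged material has reached the cytosolic LgBiT. Subtract the medium control, and report the remaining luminescence, with its variation across replicates, as a relative measure of delivery.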